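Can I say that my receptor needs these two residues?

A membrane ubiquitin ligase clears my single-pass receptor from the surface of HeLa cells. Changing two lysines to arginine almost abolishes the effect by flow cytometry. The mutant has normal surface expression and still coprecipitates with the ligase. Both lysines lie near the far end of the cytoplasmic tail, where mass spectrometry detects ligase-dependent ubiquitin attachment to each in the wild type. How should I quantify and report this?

Yes, the ordinary reading is justified.

Resistant mutants become misleading when substitutions in a transmembrane helix are taken as a map of what the ligase recognizes. That helix may only need to be permissive, and a new side chain can interfere even though the old one contributed nothing. Such a claim calls for replacing the whole segment with a featureless helix first.

Your changes, however, are far out in the tail, at positions where you have independently detected ubiquitin. You know what the native side chains do, and arginine cannot accept ubiquitin in their place. A helix replacement would add nothing to this conclusion, so finish the analysis as usual.

1. Stain wild type and the double mutant with and without ligase in the same session. Include receptor-negative cells, and gate on comparable ligase expression.

2. Record geometric mean fluorescence with ligase (P), without ligase (M) and in the negative cells (B). Use each construct's own M, and confirm that starting levels remain similar.

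3. Calculate susceptibility as 1 − (log P − log B)/(log M − log B). Zero means no surface loss, and one means staining has fallen to background.

4. Repeat with independent transfections, and show the individual scores with the difference between constructs and its uncertainty.

5. Test each single mutant if you want to discuss the lysines separately. Either might be enough on its own, which the double mutant cannot reveal.

You can report that the receptor is ubiquitinated at these two lysines and that efficient downregulation requires at least one of them under your conditions. Describe them as acceptor sites, since how the ligase selects the receptor is a separate question.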